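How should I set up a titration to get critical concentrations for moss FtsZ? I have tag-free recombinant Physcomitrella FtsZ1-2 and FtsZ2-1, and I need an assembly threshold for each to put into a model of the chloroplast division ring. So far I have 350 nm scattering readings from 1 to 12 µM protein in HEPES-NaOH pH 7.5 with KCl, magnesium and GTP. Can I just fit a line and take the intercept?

Repeat the titration in sodium-free 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, using protein kept alkaline since lysis. Both isoforms aggregate near neutrality, so your present intercept may describe precipitation. Extra KCl precipitates them too. Start each reaction with 5 mM GTP at 25 °C, subtract a matched control without GTP, and extrapolate the rising portion to zero. Expect roughly 2 µM. Evidence for this buffer is limited, so confirm GTP-dependent filaments by electron microscopy, and let your model allow for different thresholds inside chloroplasts.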